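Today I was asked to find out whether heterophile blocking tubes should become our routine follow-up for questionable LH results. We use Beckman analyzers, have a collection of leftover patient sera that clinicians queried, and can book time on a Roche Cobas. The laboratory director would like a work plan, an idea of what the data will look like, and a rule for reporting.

I could block everything, rerun it, and count the falls, but that assumes the tube adds no signal. With Beckman LH, it can. I should expect most sera to stay close to baseline and a substantial minority to leap 2- to 40-fold, with Roche staying steady. My design has to catch those individual leaps.

First, I will read the insert for anti-mouse components. Goat anti-mouse complexes on the particles probably interact with the blocker's mouse antibodies, although that is unproven. If they are listed, queried results go to the other platform first.

Next, each serum gets four measurements: untreated and treated on Beckman, and the same on Roche. I will add several interference-free controls, because one well-behaved control says little about a sporadic fault.

I will compute treated/untreated ratios, plot them on a log scale, and report the median, range, and shares that doubled or halved. I will run a Wilcoxon signed-rank test too, without taking a nonsignificant result as evidence of safety.

Replicates will give me the coefficient of variation (CV), and I will flag changes beyond 2.8 × CV. A CV of 5% would put that limit at 14%. Untreated pairs will give me the ordinary platform bias, which could leave Beckman roughly a fifth lower.

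Then comes the decisive step, which is comparing each flagged serum with Roche. A rise confined to Beckman suggests a tube artifact and must never go out as corrected LH. A drop into agreement suggests real interference.

I will pursue discordant untreated pairs even if blocking raises them or does nothing, and ask Beckman about blockers for interference against goat antibodies or the alkaline phosphatase label.

The evidence for this pattern is narrow. Our own ratios will have to tell me how common it is here, and another tube product would need its own evaluation.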